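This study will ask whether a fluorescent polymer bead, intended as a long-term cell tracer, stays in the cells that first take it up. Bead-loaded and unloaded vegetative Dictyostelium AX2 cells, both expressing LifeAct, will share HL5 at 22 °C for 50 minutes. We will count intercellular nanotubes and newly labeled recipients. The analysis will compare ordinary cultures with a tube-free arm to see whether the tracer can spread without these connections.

The tube-free arm will receive 50 µM cytochalasin D, which leaves no detectable nanotubes. Latrunculin B is unsuitable because 10 µM reversibly boosts them more than tenfold in these cells. Live brightfield counts will compare vehicle, each drug and both at matched DMSO, emphasizing the combination because baseline tubes are rare. Reduced spread alone will not implicate tubes, since cytochalasin can affect engulfment and motility. With tolerance of this dose still unconfirmed, we will accept the arm only if both cytochalasin conditions lack tubes and cells recover after washout. Otherwise, we will change the dose or inhibitor.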